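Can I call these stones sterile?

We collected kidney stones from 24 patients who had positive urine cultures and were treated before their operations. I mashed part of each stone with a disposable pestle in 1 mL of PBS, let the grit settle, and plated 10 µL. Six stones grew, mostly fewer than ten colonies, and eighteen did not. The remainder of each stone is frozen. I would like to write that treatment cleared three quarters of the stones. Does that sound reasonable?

That sentence would credit the antibiotics for negatives that your pestle may have produced, and you also do not know that every stone was colonized initially. You plated 1% of each suspension, so one colony means 100 CFU/mL. Your positives are already near that floor, and other stones may have had survivors locked in the settled grit.

Reculture the frozen pieces using bead beating. Weigh each into a reinforced tube with metal beads and 1 mL of sterile buffer. Run once for 15 seconds at about 8,000 rpm, or for the shortest time that gives a slurry on your instrument. So short a run seems to release more organisms than it kills. Plate 10 µL each on blood and MacConkey agar, incubate at 37°C in 5% carbon dioxide for 48–72 hours, and identify every colony type. Check new positives against processing blanks and the patient's urine isolate.

Quick grinding may overlook around a quarter of positives, though that figure is uncertain. Describe the remaining negatives as having no growth detected, since low counts, anaerobes and fastidious organisms can still escape.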